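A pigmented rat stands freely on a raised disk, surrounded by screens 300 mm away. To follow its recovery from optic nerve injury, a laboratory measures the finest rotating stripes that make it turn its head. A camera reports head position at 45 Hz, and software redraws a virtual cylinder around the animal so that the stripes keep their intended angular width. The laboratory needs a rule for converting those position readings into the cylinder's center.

Let p be head position, c the center and D the screen distance. The fractional error in spatial frequency is at most roughly |p − c|/D, so geometry alone suggests setting c = p.

However, the display responds after the head moves. A head step of size L is then followed by an abrupt stripe expansion of order L/D on one side. If the rat treats this as looming, it jumps and supplies the next step, sustaining an oscillation even with noiseless tracking.

We must therefore limit the shift per frame. Choosing c[t] = (p[t] + ... + p[t−N+1])/N gives c[t] − c[t−1] = (p[t] − p[t−N])/N, which divides the step into N shifts of L/N. The price is small, since a 15 mm offset produces a passing error of about 5%. Rotation and scored head angles bypass the average.

Geometry cannot supply N, because it depends on what startles the animal, and the evidence is only qualitative and comes from mice. Begin with N = 30, about 0.7 seconds. Log p and c with live rats, increase N until shifts no longer trigger chains of jerks, and retain that value throughout recovery.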